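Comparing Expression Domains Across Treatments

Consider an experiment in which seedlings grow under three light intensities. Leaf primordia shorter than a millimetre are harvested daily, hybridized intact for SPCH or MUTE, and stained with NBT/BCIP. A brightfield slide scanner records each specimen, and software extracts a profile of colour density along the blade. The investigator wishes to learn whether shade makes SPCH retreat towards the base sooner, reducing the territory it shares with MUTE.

A scanner can measure only the precipitate that formed. Colour development shows dense expression well but may leave dispersed positive cells invisible. A treatment that merely thins out SPCH cells can consequently appear to shorten their domain and separate it from MUTE. Use the scans as a survey, and measure boundaries by tyramide amplification and confocal microscopy, even if every specimen receives just one probe.

1. Hybridize fresh fixed primordia from each treatment with DIG probes, including sense controls, and complete the stringency washes.
2. Quench native peroxidase with hydrogen peroxide, then block.
3. Add mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, with washes after both.
4. Deposit Alexa Fluor 488 tyramide. Begin with the supplier's conditions and titrate antibodies and timing until sense controls are blank.
5. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v).
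6. Mount in ClearSee and record stacks over the full length, one channel at a time.
7. Score granular clusters enclosed by cell walls, confirming their epidermal position in orthogonal views.
8. Divide each cell's distance from the base by primordium length, and plot the result against primordium length for each treatment. Repeat with any nondividing petiole excluded.

These steps establish regional overlap. For co-expression within cells, hybridize DIG and FITC probes together. After the first development, inactivate the peroxidase and apply rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. A control lacking the anti-rabbit conjugate tests inactivation. Assign DIG to the harder target, exchange labels before accepting a negative, and inspect at least a dozen primordia, since double-positive cells can be rare.

Support for the colorimetric shortfall is qualitative and limited, and it does not affect every gene or species. Comparing the two readouts within each treatment shows whether it matters here.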